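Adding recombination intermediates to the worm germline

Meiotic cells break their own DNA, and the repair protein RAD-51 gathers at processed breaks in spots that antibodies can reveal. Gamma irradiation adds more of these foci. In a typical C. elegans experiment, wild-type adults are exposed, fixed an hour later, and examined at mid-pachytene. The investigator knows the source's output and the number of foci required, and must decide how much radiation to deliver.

It is tempting to divide the target by the conventional yield of 2 to 2.3 breaks per nucleus per Gy. However, each Gy adds only about 0.7 foci, roughly one third as many. The reason is unresolved, so foci and breaks are not interchangeable.

Doses are better chosen from the foci themselves. Totals run near 12 at 10 Gy and 25 at 30 Gy, and across this span:

Dose (Gy) ≈ (target count − 5) / 0.7

A target of 19 thus calls for about 20 Gy.

This rule derives from a single laboratory, and agreement elsewhere is uneven. Check it with a series running from zero to well above the estimate, scoring at least six gonads per dose across two biological replicates. Hold stage and recovery time constant, count non-apoptotic nuclei in deconvolved three-dimensional stacks, and confirm the interpolated dose independently.

Dose also affects location. About four fifths of foci normally occupy the outer thirds of chromosomes, a preference that vanishes by 60 Gy. When position matters, prefer 30 Gy or less.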